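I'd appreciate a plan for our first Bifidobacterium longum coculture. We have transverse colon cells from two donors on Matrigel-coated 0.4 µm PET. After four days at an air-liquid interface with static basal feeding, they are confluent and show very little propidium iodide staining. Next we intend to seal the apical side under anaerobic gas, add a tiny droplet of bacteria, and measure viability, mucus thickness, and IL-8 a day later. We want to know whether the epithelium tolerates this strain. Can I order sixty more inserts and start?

Going straight ahead could make a well-tolerated strain look destructive. Monolayers that thrive in air on your membrane develop damaged patches within about two anaerobic days, and a day with even probiotic bacteria can kill or detach most cells.

Build your cultures on 8 µm PET with an anchored, dried collagen film under the Matrigel. The film is essential, because cells will not reach confluence over large pores alone.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
2. Make 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
3. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes.
4. Unmold, dry for at least 5 hours at 40 °C, and give three water rinses.
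5. Fix it to an oxygen-impermeable insert with medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse with PBS.
6. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
7. Culture for six days submerged and four in air. From airlift onward, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a.
8. Plug the apical side in an anaerobic chamber and return it to your normal incubator. Confirm oxygen below 1% within about 18 hours, then inoculate.

The evidence is narrow, so pilot both donors through everything beside your current inserts. Image whole membranes, since propidium iodide cannot count departed cells. Measure mucus with 1 µm beads at center and edge. Include bacteria-free composites, because this support can raise baseline IL-8 severalfold. Keep your one-day endpoint, as death tends to climb afterward.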